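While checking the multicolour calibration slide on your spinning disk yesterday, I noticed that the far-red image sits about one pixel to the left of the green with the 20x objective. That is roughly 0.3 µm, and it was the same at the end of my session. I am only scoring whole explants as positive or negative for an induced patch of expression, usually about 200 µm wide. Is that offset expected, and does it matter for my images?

Yes, that offset is expected, and it doesn't matter for your scoring. A shift of 0.3 µm is 0.15% of the width of a 200 µm patch, far too little to change whether an explant is positive or negative. You can use your images as they are.

Small offsets between colours arise from slight differences in how the lenses and filters handle each wavelength, or from camera alignment on systems with two cameras. Finding the same shift at the end of the session fits a stable feature of the optics.

It would only need correcting if you later measured something near the resolution limit, such as colocalisation of small puncta. In that case, image the calibration slide with the same objective and use it to register the channels. For now, carry on scoring.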